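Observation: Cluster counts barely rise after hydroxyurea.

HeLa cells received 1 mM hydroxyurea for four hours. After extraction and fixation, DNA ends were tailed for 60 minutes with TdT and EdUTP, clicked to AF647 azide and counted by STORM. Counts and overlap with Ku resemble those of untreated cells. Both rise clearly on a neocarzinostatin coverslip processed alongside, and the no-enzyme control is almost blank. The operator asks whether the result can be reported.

Assessment: This is the expected result, and the staining needs no repair.

Low counts are suspect when TdT has to incorporate a bulky dye-dUTP in a short reaction rich in natural dNTPs. The natural substrates probably outrun the labelled one and produce nonfluorescent tails. The remedy in that case is roughly 12 hours at 37 °C with 50 µM dye-dUTP and 10 µM dNTPs.

This sample was tailed with EdUTP, and the dye was clicked on afterwards. The enzyme never had to handle a bulky nucleotide, so there is no reason to import those conditions. The positive control also shows that induced breaks are being detected. Brief hydroxyurea treatment stalls forks with little breakage, which accounts for the observation.

Action: Retain the 60-minute reaction and complete the normal analysis. To allow for crowding, shuffle the positions of one channel's clusters inside each nucleus about 20 times, then divide the real number of Ku overlaps by the shuffled average. Compare with untreated cells across replicates. If the pattern holds, report no detectable increase in breaks, and show both controls.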